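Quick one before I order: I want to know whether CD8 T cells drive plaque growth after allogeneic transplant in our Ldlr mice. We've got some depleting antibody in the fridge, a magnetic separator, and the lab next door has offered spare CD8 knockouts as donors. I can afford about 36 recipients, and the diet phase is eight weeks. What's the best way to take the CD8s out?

I'd use the antibody, since it removes donor, surviving host and newly generated CD8 cells. Run four sex-matched groups of nine: allogeneic marrow with or without donor T cells, each given isotype or anti-CD8. Greater benefit with added T cells suggests alloreactivity, though nine detects only large effects. Avoid a syngeneic baseline, since resistant donors like BALB/b can give smaller plaques than B6 despite harmful T cells. This varies between labs, so check marrow-only grafts before comparing strains.

For clone 2.43 or YTS169.4, give 200 micrograms intraperitoneally at transplant, then weekly until harvest. Allowing four weeks' recovery, that's about 45 mg, so check your stock is sufficient and low in endotoxin. Confirm depletion fortnightly using a noncompeting CD8 beta antibody, dosing twice weekly if cells return. Check chimerism too, since depletion can alter engraftment.

Magnetic depletion is better if you're asking specifically about mature donor CD8 cells, but the marrow will replace them. Skip the knockouts unless they're on your allogeneic donor background, because B6 donors would remove the mismatch with B6 recipients.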